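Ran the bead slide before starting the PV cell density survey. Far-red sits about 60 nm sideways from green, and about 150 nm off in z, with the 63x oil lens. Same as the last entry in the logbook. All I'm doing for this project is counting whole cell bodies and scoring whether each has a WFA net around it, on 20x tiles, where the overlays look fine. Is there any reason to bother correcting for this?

No, there's no reason to correct it for this project. A PV cell body is roughly 10 to 20 µm across, so a 60 nm sideways shift is well under 1% of its diameter and much smaller than a typical 20x pixel. The 150 nm in z is similarly tiny next to an optical section a couple of micrometres thick. Neither could change a cell count or move a net onto the wrong cell.

Those numbers belong to the 63x lens, and the 20x will have its own offsets, but your overlays already show that it is good enough for scoring whole cells. Matching the last logbook entry also suggests that the alignment is stable.

You would only need to revisit this if you later used the 63x for something much finer, such as synaptic puncta colocalisation or distances between boutons and the net. Log today's reading and go ahead with the survey.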